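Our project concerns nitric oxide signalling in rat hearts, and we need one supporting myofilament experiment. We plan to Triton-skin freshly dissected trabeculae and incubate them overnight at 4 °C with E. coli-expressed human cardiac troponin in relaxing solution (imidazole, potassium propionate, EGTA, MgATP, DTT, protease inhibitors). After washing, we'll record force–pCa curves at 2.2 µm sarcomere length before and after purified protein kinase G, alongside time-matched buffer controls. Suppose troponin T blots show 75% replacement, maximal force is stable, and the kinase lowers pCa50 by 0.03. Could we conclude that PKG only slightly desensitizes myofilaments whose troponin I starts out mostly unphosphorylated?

The conclusion requires that troponin I was mostly unphosphorylated when the first curve was recorded, and that PKG then phosphorylated it. Troponin made in E. coli starts without phosphate on serines 23 and 24, and because the complex exchanges largely as a unit, troponin T is a reasonable measure of replacement. Stable maximal force, fixed sarcomere length and time-matched controls make rundown or length effects unlikely explanations for the result.

However, 75% replacement implies at least 75% unphosphorylated protein only if nothing modifies it during exchange. That is safe to assume in an ATP-free buffer, but here it spends the night with MgATP and freshly skinned tissue. Triton removes membranes and most soluble enzymes, yet some kinase activity can remain bound to the myofilaments. EGTA suppresses only calcium-dependent kinases, protease inhibitors offer no protection, and the long incubation could offset the cold. Residual phosphatases may oppose the reaction, but the balance is unknown and invisible on a troponin T blot.

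A shift of 0.03 could therefore mean that phosphorylation has little effect, or that the sites were largely occupied before PKG arrived. Phosphorylation of the same serines by PKA commonly lowers pCa50 by roughly 0.1 to 0.2, so prior occupancy could plausibly hide most of a substantial response. Poorly activated PKG would also give a small shift, and buffer controls distinguish none of these cases.

The conclusion is not yet supported, because the troponin may have become phosphorylated during exchange. A Phos-tag troponin I blot of matched trabeculae, quenched after washing and after PKG, with the recombinant stock as reference, would resolve this. The claim holds if phosphorylation starts low and rises substantially.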